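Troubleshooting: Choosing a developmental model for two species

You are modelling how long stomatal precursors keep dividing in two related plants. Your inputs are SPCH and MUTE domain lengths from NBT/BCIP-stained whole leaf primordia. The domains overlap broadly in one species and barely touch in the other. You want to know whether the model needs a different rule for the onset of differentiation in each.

**Possible cause:** The narrow overlap may reflect detection. Chromogenic staining can lose dispersed SPCH cells above the basal domain, and a model would interpret that loss as different timing. Good staining in one species does not validate its relative.

**Action:** Remeasure both before fitting. Separate DIG hybridizations are sufficient for regional overlap, provided you use tyramide amplification. Quench and block, apply anti-DIG and a peroxidase-conjugated secondary with washes, then develop with fluorescent tyramide. Clear for two days in ClearSee plus 1% Calcofluor White. In confocal stacks spanning each primordium, mark epidermal cells containing granular clusters absent from sense controls.

Plot cell distance from the base divided by primordium length against primordium length divided by mature leaf length. Repeat with any nondividing petiole excluded.

**Decision:** Fit the model to these cell positions. If distal SPCH cells erase the contrast, the original overlap difference no longer supports separate rules. Do not rescale the old boundaries. Evidence for this artefact is limited and qualitative, and supplies no correction factor.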